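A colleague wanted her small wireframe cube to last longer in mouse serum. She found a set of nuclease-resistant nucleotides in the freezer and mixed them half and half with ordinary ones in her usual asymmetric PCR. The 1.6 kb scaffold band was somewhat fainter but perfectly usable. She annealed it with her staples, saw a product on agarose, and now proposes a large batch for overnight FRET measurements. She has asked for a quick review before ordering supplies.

Approving this batch would mistake successful synthesis for successful protection. Assuming these are α-thio-dNTPs, a 50% mixture gives plenty of scaffold but tends to produce misfolded particles that serum readily destroys. She could then wrongly conclude that the chemistry is useless. Even 35% compromises folding, and raising the staple excess is unlikely to repair it.

She should repeat the PCR at 20%, which means 40 µM of each analogue plus 160 µM of each ordinary dNTP. The benefit is greatest at roughly 15–20%, with about a twofold gain in particles remaining after ten hours.

Agarose alone cannot establish correct folding, so she should image the new cubes next to unmodified ones and use less analogue if loose scaffold is more frequent. In serum, she should measure the donor with acceptor (I_DA) and alone (I_D), giving E = 1 − I_DA/I_D. After a closing DNase treatment, survival is (E − E_digested)/(E_initial − E_digested).

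Evidence across shapes is thin. Before scaling up, she should run 0, 10, 15, 20 and 35% against the same serum lot and keep the longest-lived cube that folds well.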